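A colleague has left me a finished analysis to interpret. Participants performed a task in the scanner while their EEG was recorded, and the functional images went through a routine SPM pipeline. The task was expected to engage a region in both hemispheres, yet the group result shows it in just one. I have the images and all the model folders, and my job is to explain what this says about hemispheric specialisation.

A quick write-up would call the blank side inactive, when SPM may have computed nothing there. The EEG gear, probably its wiring, can push local brightness under the default cutoff of 80% of the global mean. If that happens in even one person, the group loses those voxels, and a more lenient significance level won't reveal them.

So my first task is to put every mask, individual and group, over the anatomy and measure how much of the region survives. Alongside that, I'll see whether the mean images are dark where the wires ran.

If the tissue is dim but usable, I'll average everyone's normalised, smoothed means into G, scale each person's smoothed volumes by G / M using their own mean M, and rerun both levels. I must guard against tiny denominators. Shared darkening would persist and could need a lower intensity cutoff with an explicit brain mask.

The fix isn't widely validated, so I'll recheck coverage and see whether estimates track 1 − M / G. I'll also compare temporal signal-to-noise ratios before testing the sides directly. Without usable signal, my answer is "not assessable".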